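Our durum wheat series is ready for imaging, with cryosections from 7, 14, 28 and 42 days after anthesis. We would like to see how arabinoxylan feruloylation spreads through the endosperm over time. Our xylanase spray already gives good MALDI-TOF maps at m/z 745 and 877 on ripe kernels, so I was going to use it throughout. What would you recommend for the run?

Add acetylxylan esterase to your xylanase at all four ages. Immature arabinoxylan carries so much acetate that, with xylanase only, the M+2 isotopes of acetylated ions at 743 and 875 would pass for ferulate and could flatten or reverse your trend.

Try a CE6 enzyme, making sure it leaves a feruloylated standard intact. Incubate for three hours at 40 °C in saturated humidity, and titrate the esterase on day 7 sections. Accept the maps when both acetylated ions are undetectable and 745 and 877 are still present.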